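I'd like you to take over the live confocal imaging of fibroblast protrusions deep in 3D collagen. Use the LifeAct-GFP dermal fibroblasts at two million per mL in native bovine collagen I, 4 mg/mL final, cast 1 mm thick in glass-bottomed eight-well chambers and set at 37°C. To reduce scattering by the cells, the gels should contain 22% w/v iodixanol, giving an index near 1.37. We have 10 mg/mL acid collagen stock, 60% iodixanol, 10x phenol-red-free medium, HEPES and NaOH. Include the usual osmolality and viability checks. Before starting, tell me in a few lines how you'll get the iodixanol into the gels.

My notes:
Would it fit in the casting mix? Each millilitre needs 400 µL collagen, 367 µL iodixanol stock and 100 µL of 10x medium. That leaves 133 µL for HEPES, NaOH and two million cells, which is tight but workable. Volume alone doesn't decide this.

Casting that way, however, means the fibrils assemble in 22% iodixanol. Collagen nucleation and bundling respond to viscosity and dissolved solutes, so pore size and stiffness could shift, and protrusions depend on both. I don't know that they would shift, but normal osmolality and viability wouldn't exclude it. The mix would also have a density around 1.12 g/mL, above that of fibroblasts, so cells could float away from the glass before it sets.

Does the iodixanol need to be there that early? It is only needed for imaging. At about 1.5 kDa, it is tiny beside the pores of a collagen gel. Taking a diffusion coefficient of roughly 200 square micrometres per second, a 1 mm layer fed from above has a relaxation time of about half an hour, somewhat longer as viscosity rises. A few hours should load it, and the cells will already be held in the network. The same arithmetic says ordinary medium on top would drain it out again, so the imaging bath must contain it either way.

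Dilution by the gel's own water is easily handled. With four gel volumes of 22% medium per exchange, successive equilibrations approach 17.6, 21.1 and 21.8%. I'm confident that gets close enough to the target index.

My reply will be that I'll cast the cells in ordinary 4 mg/mL collagen, set it at 37°C and let them spread in normal medium. I'll then diffuse the iodixanol in with three roughly ninety-minute changes of 22% in phenol-red-free medium, and image in a fresh change of the same. The requested osmolality and viability checks will be done on that medium and the loaded gels, respectively.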